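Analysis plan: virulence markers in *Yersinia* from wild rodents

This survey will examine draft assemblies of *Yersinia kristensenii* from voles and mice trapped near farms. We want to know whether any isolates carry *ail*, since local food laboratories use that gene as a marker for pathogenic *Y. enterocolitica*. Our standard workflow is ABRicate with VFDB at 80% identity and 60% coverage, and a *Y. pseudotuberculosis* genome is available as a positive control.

Our *ail* calls will come from annotation and gene extraction. In *Y. enterocolitica* biotypes 2/3, 4 and 5, the standard workflow, with one VFDB version, misses *ail* across entire collections of carriers. It goes on finding other virulence genes and, in practical experience, finds *ail* in *Y. pseudotuberculosis*, so our available control could pass while true carriers went unreported. Annotation recovers the missed *Y. enterocolitica* carriers. Neither the miss nor the recovery is established for *Y. kristensenii*, so we are adopting this approach as a precaution.

1. We will confirm the species assignment and quality of each assembly.

2. We will annotate every assembly with Bakta 1.10.1 and use a script to extract features annotated as *ail*. We will inspect the extracted genes to distinguish complete copies from fragments and related outer membrane proteins.

3. We will run the usual screen alongside this and accept its strong, full-length hits, because the known failure creates no false ones.

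4. Before using the screen alone for later batches, we will put independently confirmed carriers from the surveyed *Y. kristensenii* lineages, plus a non-carrier, through the unchanged pipeline. If all carriers return *ail* and the non-carrier does not, the screen will be accepted for those lineages. If a carrier returns its other expected genes without *ail*, screen negatives will remain undetermined and we will keep annotating. That outcome would reveal a miss without explaining it. Any other outcome will prompt troubleshooting of the run.

5. We will report the method behind each call, with software and database versions, thresholds and control results. A negative supported only by an unvalidated screen will read "not detected by the screen; carriage undetermined."

If confirmed carriers from these lineages cannot be obtained, we will annotate every isolate for the duration of the survey.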